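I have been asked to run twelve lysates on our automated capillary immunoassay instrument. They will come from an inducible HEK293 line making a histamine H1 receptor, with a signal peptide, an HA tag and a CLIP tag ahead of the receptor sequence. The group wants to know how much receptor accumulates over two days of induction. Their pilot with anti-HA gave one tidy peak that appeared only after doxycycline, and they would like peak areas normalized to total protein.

Before I integrate that peak, I need to know which form of the receptor it represents. With this tag arrangement, anti-HA can recognize the immature receptor while missing the mature, N-glycosylated form, even after denaturation. Moving from a membrane to a capillary does nothing to remove that risk. The peak could be a minor pool whose share changes as induction proceeds, which would bend my time course.

So I will measure with an anti-SNAP antiserum that also recognizes CLIP.

1. I will request parental cells, uninduced cells and cells given about 6 µM tunicamycin throughout induction, along with the time points.
2. I will extract in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors, clear the lysates, and check that the diluted buffer suits the instrument. I will denature under reducing conditions at 60–65 °C, without boiling.
3. I will assign peaks on the anti-SNAP/CLIP traces. Receptor peaks must be absent from parental cells. The mature peak is the one that tunicamycin replaces with a smaller species. Apparent masses can differ from those on gels, so the controls will decide.
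4. After baseline subtraction, I will calculate total receptor as (mature area + immature area) / total protein signal. I will track processing as mature / (mature + immature).
5. I will check the trend by near-saturating radioligand binding to membranes, which counts binding-competent receptor, or with a cell-impermeant CLIP substrate, which reports surface receptor.

I should also ask whether the line contains any SNAP fusion, since the antiserum would detect it too.

The evidence for this blind spot is only qualitative blotting of one construct with one HA reagent, so ours may be fine. I will run both antibodies on the same lysates and accept anti-HA only if the patterns match. There is no correction factor that could rescue the pilot.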